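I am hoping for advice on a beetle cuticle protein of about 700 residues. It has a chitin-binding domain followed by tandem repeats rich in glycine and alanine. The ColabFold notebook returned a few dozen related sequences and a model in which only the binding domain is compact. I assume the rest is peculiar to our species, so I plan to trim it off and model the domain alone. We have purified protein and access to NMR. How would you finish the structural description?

I would keep the repeats until you have tried a second search. MMseqs2, the notebook's default, can miss low-complexity matches, probably because it suppresses compositionally biased hits. A short hit list therefore does not show that similar sequences are absent, and the resulting lack of information can produce coil.

First, plot non-gap alignment depth along the chain. If it collapses at the repeats, submit the whole unmasked sequence to Jackhmmer against UniRef90, small BFD and MGnify, and pool the results. Try at least 20% identity and 50% query coverage, lowering the latter if it discards relatives of your short binding domain. Plot depth again. The gain can be several hundredfold, although it has not been shown to hold across repeat families.

Next, give AlphaFold2 the new alignment and generate five Amber-relaxed models with eight ensemble passes, a separate setting from recycles. See whether independent runs agree on a topology. If they do, present both searches and call the fold alignment-dependent. AlphaFold2 can invent solenoids for repeats, so use your NMR time to test it against chemical shifts and NOE contacts.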